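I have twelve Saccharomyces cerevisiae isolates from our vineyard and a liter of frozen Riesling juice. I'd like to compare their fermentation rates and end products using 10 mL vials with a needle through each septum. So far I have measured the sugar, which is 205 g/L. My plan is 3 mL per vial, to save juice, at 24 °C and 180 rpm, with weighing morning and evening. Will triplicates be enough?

**Best answer:** Your biggest gain will come from filling to 5 mL and leaving the vials still, which has the best repeatability among tested setups. Shaking increases disagreement between replicates, probably through oxygen uptake. At 5 mL it generally reduces acetic acid, but at your 3 mL it sends acetic acid and acetaldehyde well outside the wine range. Extra replicates cannot remove that bias, and mean CO2 curves would still resemble those from larger shaken vessels. Experience elsewhere varies, so try four isolates, six vials each, under both plans and compare standard deviation divided by mean.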